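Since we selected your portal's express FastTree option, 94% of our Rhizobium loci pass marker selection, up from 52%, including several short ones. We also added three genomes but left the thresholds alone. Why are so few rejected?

Most likely, the switch changed what your support threshold measures. FastTree normally reports SH-like local supports, which can average much higher than IQ-TREE's SH-aLRT or standard bootstrap values, even on the same scale. An unchanged cutoff can therefore nearly disable the filter. FastTree's simpler model and its handling of near-identical sequences may both contribute. Short loci suddenly passing fits that explanation, and I wouldn't take the 94% as evidence of better markers.

I can't see your run logs, so compare how many loci entered and survived each filter in the two runs. If the gap opens at the support step, the change of measure is the likely cause. If a step now rejects nothing, check whether express mode skipped it, and whether supports and cutoff use the same scale, since FastTree reports 0 to 1 while SH-aLRT and bootstraps usually run from 0 to 100.

The three genomes are a less likely cause. Divergent additions can contribute a few well-supported branches, which matters mainly in a small dataset. Incomplete assemblies can also shrink the core set and change your denominator, so compare counts as well as percentages. If the core fell sharply, check their completeness and ANI, and drop any poor or misidentified ones.

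The quickest clean test is to run express mode on your original genomes. A pass rate near 94% implicates the option, while one near 52% points to the additions.

For the final marker set, I'd rerun all the genomes with your previous method. If that's too slow, use `iqtree2 -s locus.fa -m MFP -fast -alrt 1000 -T 1`, one locus per core. Average the internal supports, including zeros, divide by 100 and start with a cutoff of 0.7 to 0.75. You can also reassess only FastTree's best few hundred loci this way. If you must stay with express mode, run about 100 loci of varied lengths both ways and choose the cutoff that best reproduces the original method's decisions. Expect a higher cutoff, and verify it on other loci, since it may not carry over. If the rankings differ greatly, avoid FastTree for selection. Check the short loci's counts of parsimony-informative sites too, as a locus with fewer such sites than taxa is unlikely to resolve much of the tree.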